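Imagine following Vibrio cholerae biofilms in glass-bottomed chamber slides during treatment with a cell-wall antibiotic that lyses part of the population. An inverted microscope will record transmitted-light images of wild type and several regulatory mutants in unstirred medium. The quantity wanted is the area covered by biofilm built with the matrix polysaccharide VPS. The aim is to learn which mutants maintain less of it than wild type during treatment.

Begin with what a threshold measures. It selects dark pixels, whatever produced them. After background removal, the score is S = B + A, where B is the captured area of VPS-dependent biofilm and A is the captured area of other material. Using S for B assumes that A is negligible in every strain.

There is a reason to test that assumption. During infection with at least one lytic phage, some biofilm-defective V. cholerae mutants form aggregates, even without VPS. Wild type also lyses but does not form them, so it cannot reveal the problem. Whether antibiotic lysis does the same thing has to be checked in these chambers.

A ∆vpsL strain makes no VPS, so its B is zero and its score is A alone. Other mutants need not aggregate to the same extent, which makes subtracting that score unsafe. Its use is to show which objects to reject. The procedure follows.

1. Give a few chambers of ∆vpsL and wild type the planned antibiotic treatment, and image the entire exposure.
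2. Normalize local contrast, threshold, and measure each connected object.
3. Calculate S as the sum of all object areas, and S(c) as the sum for objects no larger than a trial cap c. Inspect both sets of masks.
4. If the null's S is near zero relative to wild type, use S with no cap.
5. Otherwise, find a c that brings the null's S(c) near zero while retaining wild-type biofilms. Choose it from these images, and apply it to every chamber.
6. If no such c exists, area cannot separate the objects, so label the matrix instead.
7. Cross-check the strain order with a matrix-gene luciferase reporter, which needs no segmentation and reports promoter activity rather than deposited material.

Compare the mutants using the simplest score that leaves the treated null near zero and still counts wild-type biofilm.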